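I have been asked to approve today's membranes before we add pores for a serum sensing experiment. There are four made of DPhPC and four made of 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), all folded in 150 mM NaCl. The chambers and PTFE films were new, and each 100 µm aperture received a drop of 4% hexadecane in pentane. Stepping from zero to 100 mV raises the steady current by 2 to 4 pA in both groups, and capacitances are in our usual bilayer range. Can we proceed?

I need to know whether these membranes are thin and well sealed, and whether the shared preparation was fair to both kinds. A common pretreatment can be unfair when it contains silicone oil. This hybrid is reported to leak on apertures treated with hexadecane/silicone oil, although pure DPhPC seals on them, so the polymer can get blamed for an unsuitable oil.

These apertures received only hexadecane in pentane, which suits both compositions. The chambers and films were new, so no earlier experiment left silicone behind. I can take the baselines at face value, and I have no reason to compare oils.

That leaves the ordinary calculation, G = [I(V) − I(0)]/V. Dividing 2 to 4 pA by 100 mV gives 0.02 to 0.04 nS, comfortably below the rough working limit of 0.1 nS. An oil plug would also pass little current, but the normal capacitances exclude that.

I will approve all eight membranes and keep the preparation as it is. We can add pores now and measure their conductance in each membrane type before introducing serum.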